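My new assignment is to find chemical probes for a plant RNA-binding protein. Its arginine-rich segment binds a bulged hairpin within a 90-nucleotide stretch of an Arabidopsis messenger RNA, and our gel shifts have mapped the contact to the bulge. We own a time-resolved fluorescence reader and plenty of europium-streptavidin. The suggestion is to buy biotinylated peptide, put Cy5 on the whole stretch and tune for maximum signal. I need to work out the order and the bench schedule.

What I need most is a signal that goes away when the bulge contact is broken. Tuning for brightness could select the opposite. In Tat-TAR assays, streptavidin on either partner can give strong signal that competitors hardly touch, and extra RNA can add bulge-independent signal. Clustering on streptavidin's four sites might explain the first effect, but that is unproven. One pair in one buffer cannot settle how mine will behave, so I will test it.

1. I will order the binding motif with a few native flanking residues and an N-terminal FLAG tag, along with europium anti-FLAG and a short 5′-Cy5 hairpin. The biotin peptide and long RNA can be candidates too.
2. I will add bulge-deleted RNA with and without dye, arginine-substituted peptide with and without tag, and both unlabeled wild-type partners.
3. My first plate will decide the format. Using emission at 665 nm divided by emission at 615 nm, I want each labeled mutant to approach the no-peptide level, allowing some residual signal from mutant RNA. Unlabeled wild type must compete, and unlabeled mutants must not. A failure means changing the tag or RNA length, however bright the wells are.
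4. I will then cross-titrate the successful pair, starting around 50 nM each. For FLAG, I will vary antibody separately around 2.5 nM, since too much reduces the signal.
5. Compounds will get 30 minutes with the partners, and I will read 30 minutes after adding the detection reagent.
6. I will compare uninhibited wells with competitor-treated wells and require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| to exceed 0.5. Peptide-free wells say nothing about displacement.
7. Hits will go through gel shifts, then plant-cell assays with a hairpin-dependent reporter, an independent reporter and a viability readout. I expect few to survive. If one works far better in cells than in the binding assay, I will suspect a different target.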